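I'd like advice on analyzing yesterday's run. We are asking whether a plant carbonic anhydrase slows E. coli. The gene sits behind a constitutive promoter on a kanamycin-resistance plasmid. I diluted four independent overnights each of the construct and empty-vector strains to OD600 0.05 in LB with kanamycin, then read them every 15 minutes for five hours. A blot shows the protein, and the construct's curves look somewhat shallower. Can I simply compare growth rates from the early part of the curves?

Yes, you can. Early growth can mislead when anhydrotetracycline is added at inoculation to cells carrying a tet-inducible vector, since even the empty-vector control may then be slowed. Your promoter is constitutive and your cultures received no inducer, so that cause is absent. Use the early exponential readings as you intended.

1. Subtract the medium blank from each reading and correct for any dilutions. Leave out readings taken beyond the photometer's linear range.
2. Plot the natural logarithm of OD600 against time for each of the eight cultures.
3. Choose an OD range over which the plots are straight, after any lag and before growth tapers. Apply the same range to both strains, aiming for at least four or five points per culture.
4. Fit a line to each culture separately. Its slope is the growth rate, µ, and the doubling time is ln(2) / µ. Check that the residuals show no obvious bend.
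5. Compare the four construct rates with the four empty-vector rates using Welch's t-test, and report the difference with its 95% confidence interval. The culture is the replicate, because successive readings from one flask are not independent.
6. Express the cost as 100 × (1 − mean construct rate / mean empty-vector rate) percent.
7. Examine growing cells of both strains under a microscope, since filamentation would make their optical densities harder to compare.

If the construct's rate is clearly lower and the cells look alike, conclude that expressing this gene slows growth under your conditions. The curves alone will not tell you whether the cause is the enzyme's activity or the general burden of making it. If the interval includes zero, report how large a cost remains compatible with your data.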